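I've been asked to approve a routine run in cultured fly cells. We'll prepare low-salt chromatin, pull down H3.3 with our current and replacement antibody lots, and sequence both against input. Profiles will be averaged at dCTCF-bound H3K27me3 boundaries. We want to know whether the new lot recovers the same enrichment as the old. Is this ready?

I pause at measuring a standing amount, because slow removal can pass for brisk supply. These very boundaries break the genome-wide rule: H3.3 peaks while metabolically labelled turnover falls below its surroundings, possibly because the nucleosomes linger. At GAGA factor sites, the two rise together.

But that only causes an error when someone converts abundance into a rate. We are asking whether two antibodies recover the same material, and however long the H3.3 has been there, both lots face the same nucleosomes.

The plan is ready. I'll split the chromatin between the lots, normalise to input, and compare the position and height of the H3.3 peaks as usual.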